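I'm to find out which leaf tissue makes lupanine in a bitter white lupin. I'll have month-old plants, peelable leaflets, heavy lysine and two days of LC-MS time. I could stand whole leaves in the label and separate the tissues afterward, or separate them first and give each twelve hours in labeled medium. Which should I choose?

The second route appeals because nothing can move between tissues. But it leaves a thin layer of cells on its own for half a day, and tissue cut off from its neighbors may fail to keep what it normally makes.

My peels could then read as nonproducers whatever their real role. Narrow-leafed lupin epidermis, a major producer, loses almost all its alkaloids within hours in medium, for unknown reasons. In white lupin that's only a suspicion. Comparing unlabeled lupanine in fresh and incubated peels would settle it.

I'll take the first route, starting with 5 mM label through the petiole, then peeling and freezing three leaves each at 0, 6, 10, 18 and 24 hours. A source should tend to lead early in both labeled product and percent labeling. I'll check that it isn't simply receiving more labeled lysine, and confirm its position by mass spectrometry imaging.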